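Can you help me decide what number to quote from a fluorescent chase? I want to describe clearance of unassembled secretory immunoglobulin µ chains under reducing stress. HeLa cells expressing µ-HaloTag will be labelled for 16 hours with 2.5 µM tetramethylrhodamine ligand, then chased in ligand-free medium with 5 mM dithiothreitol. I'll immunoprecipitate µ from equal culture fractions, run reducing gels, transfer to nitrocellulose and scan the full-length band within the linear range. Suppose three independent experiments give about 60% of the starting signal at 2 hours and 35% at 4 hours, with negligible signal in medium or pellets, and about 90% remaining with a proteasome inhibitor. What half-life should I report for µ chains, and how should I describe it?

I'll start with the rates. Falling to 60% in 2 hours gives about 0.26 per hour, and falling to 35% in 4 hours gives nearly the same. Both fit a single exponential with a half-life near 2.7 hours.

My main question is whether labelling really stops without a blocking ligand. A millilitre of labelling medium contains 2.5 nanomoles of dye, against roughly 1 to 10 picomoles of tag in a million cells, so even slight carryover could label new chains. If these contributed ten of the final 35 percentage points, the true half-life would be 2 hours. However, washing removes most free dye, and 5 mM dithiothreitol strongly suppresses translation within minutes. Substantial continued labelling should also push the inhibitor sample above its starting signal, yet it sits at 90%. Some offsetting loss is possible, but a large error looks unlikely. A chase with nonfluorescent blocking ligand would measure any remainder.

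Could unfolding the ligand-bound tag be the slow step? It would need to add a delay approaching an hour to matter much, against a mean lifetime of nearly 4 hours. Once engaged, the extraction and proteasome machinery generally processes domains in seconds to minutes, so recognition and delivery are likelier to set the pace. A resistant tag fragment would also fall outside your full-length band. I can't assume identical kinetics for untagged µ, but the steady, inhibitor-sensitive loss gives me no reason to suspect serious stalling. The empty medium and pellets also exclude secretion and insolubility as major exits.

I would report about 2.7 hours, worded as follows: "In HeLa cells treated with 5 mM dithiothreitol, prelabelled full-length µ-HaloTag was cleared with a half-life of approximately 2.7 hours over a 4-hour chase, largely through proteasome-dependent degradation." Mention the 16-hour labelling, since the number describes the accumulated pool.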